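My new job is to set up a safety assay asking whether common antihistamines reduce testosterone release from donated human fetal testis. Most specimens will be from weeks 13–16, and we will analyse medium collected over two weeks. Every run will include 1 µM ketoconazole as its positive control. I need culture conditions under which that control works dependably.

Testosterone in the medium reflects both how hard Leydig cells are driven and how far their enzymes are blocked. Adding hCG throughout could therefore hide my positive control's effect. I will omit it and give 1 IU/mL only to separate fragments to test responsiveness. Even at these ages, unstimulated secretion pooled over 14 days should reveal inhibition against same-donor vehicle controls.

The evidence for masking is slim and labs disagree, so before screening anything I will run vehicle and ketoconazole with and without hCG and see where suppression holds.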